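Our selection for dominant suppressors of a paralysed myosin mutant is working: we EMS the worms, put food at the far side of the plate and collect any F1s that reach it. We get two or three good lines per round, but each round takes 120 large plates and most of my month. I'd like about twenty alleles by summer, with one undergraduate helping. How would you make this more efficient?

I'd put many more F1s on each plate. In a selection, your effort should scale with the number of winners, and dominant suppressors are often rare, specific changes that simply demand more genomes.

Grow synchronised parents in bulk, treat at about L2 with 50 mM EMS for four hours, return them to food, and bleach once they are well gravid. EMS lesions can take several divisions to become mutations, so treating adults, and to a lesser extent L4s, can give mosaic F1s that move but don't transmit. The gain over L4 is uncertain, so compare independent heritable lines per parent with your present rate.

Bleaching gives only around five to ten eggs per adult, so start with plenty. Raise the F1s on enriched peptone plates with NA22 or concentrated bacteria, then wash them clean and deposit them opposite the food on selection plates. Try 10,000 to 20,000 per plate, let the liquid absorb, and collect arrivals over the next day.

Pilot this by spiking a few worms from an existing suppressor line into the paralysed population. Their recovery tells you the workable density and collection time. If crowding or burrowing interferes, halve the density or use firmer agar.

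Keep separate pools from mutagenesis onward and count one allele per pool unless sequencing distinguishes them. Have the undergraduate handle plates and cultures while you confirm transmission and freeze lines.

At your present rate you need about eight rounds, whereas tripling the F1s should make it three. Sequence the myosin gene in your existing lines now, since repeated identical changes would suggest that twenty distinct alleles is unrealistic.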